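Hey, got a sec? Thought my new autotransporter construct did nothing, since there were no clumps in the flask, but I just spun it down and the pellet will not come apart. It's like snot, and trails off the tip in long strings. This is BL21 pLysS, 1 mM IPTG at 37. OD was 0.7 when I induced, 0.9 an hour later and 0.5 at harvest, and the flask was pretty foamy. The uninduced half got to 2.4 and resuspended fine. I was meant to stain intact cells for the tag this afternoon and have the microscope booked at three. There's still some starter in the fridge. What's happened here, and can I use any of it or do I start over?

Your induced culture has lysed, and the snot is released chromosomal DNA. The falling OD, foam and healthy uninduced half point to toxic expression. Full induction at 37 °C can overwhelm autotransporter export, and the T7 lysozyme from pLysS makes damaged cells lyse more readily.

Start over for the staining, because antibody can enter leaky cells and released protein can stick to survivors. The absence of clumps tells you nothing about function yet.

1. Save some pellet and supernatant for an anti-tag Western against the uninduced cells. Thin the pellet with DNase I at about 20 µg/mL plus 5 mM magnesium chloride. This can show full-length protein, though not surface display.
2. If you have about three and a half hours, dilute the uninduced half to OD 0.2 in warm medium with both antibiotics. At 0.5, add 0.05 mM IPTG, give it an hour at 30 °C, then stain as a pilot. Otherwise, move the booking or use it to check background on uninduced cells.
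3. Set up an overnight with both antibiotics and 0.5% glucose to limit leaky expression. A fresh colony is best, though the fridge starter should do if it's only a few days old.
4. Tomorrow, dilute 1:100 without glucose, grow to OD 0.5, and try 0, 0.01, 0.05 and 0.1 mM IPTG at 25 °C for three to four hours. Read the OD hourly and choose a condition that keeps growing and resuspends cleanly.
5. Spin gently, around 3,000 g for five minutes, and stain unfixed cells with propidium iodide included. Count only tag-positive cells that exclude it. An antibody against a periplasmic protein is a useful extra check on outer membrane integrity.

If even mild induction causes lysis, try 18 °C overnight, then move to C41(DE3), C43(DE3) or Lemo21(DE3), or put the construct under a rhamnose or arabinose promoter.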